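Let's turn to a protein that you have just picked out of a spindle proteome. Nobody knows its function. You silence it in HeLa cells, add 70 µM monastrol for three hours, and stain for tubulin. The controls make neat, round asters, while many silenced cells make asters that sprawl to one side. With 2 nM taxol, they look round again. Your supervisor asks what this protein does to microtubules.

Say that it is involved in spindle microtubule dynamics, and run two more experiments before saying in which direction. You will be tempted to call it a brake, since this picture has been associated with fast plus ends. But we understand little about why asters sprawl, and removing a protein that helps assembly can give the same picture, right down to the rescue.

So ask the cells first. Give them an hour on ice, warm them up, and follow prometaphase spindle volume, starting at time zero. If silenced cells lag behind controls, the protein probably helps build spindles.

Then ask the pure protein. Mix it at 1 µM with 1 mM GTP and tubulin too dilute to assemble alone, roughly 2.5–5 µM, at 37 °C. Does absorbance at 340 nm rise, and can you see filaments? If so, and regrowth lagged, you have a promoter. Plus-end speed still needs EB3 tracking.

Nobody knows how often the brake interpretation fails, and laboratories disagree, so compare it with these assays for your own protein.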